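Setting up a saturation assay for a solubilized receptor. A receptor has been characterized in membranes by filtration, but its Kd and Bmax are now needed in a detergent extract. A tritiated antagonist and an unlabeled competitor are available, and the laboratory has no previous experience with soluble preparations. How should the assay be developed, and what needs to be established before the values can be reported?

The main change is the separation step, because solubilized receptor passes through untreated glass fibre filters. A good first choice is rapid gel filtration on cold, 2 mL Sephadex G-50 columns equilibrated in detergent buffer. GF/B filters soaked in 0.3% polyethyleneimine offer higher throughput, while scintillation proximity suits tagged receptors and rapidly dissociating ligands.

Start by solubilizing in 1% DDM with 0.2% CHS for an hour at 4 °C, then centrifuge at 100,000 × g for 45 minutes. Assay the supernatant at a fixed detergent concentration, around 0.1%, since micelles sequester lipophilic ligands and shift apparent Kd. If little binding survives, try digitonin or LMNG.

Use eight to twelve tracer concentrations spanning 0.1 to 10 times the membrane Kd, extending upward if affinity falls. Measure nonspecific binding at each with competitor at 1,000 times its Ki, and include blanks without extract to reveal tracer travelling with micelles.

Before reporting, establish that binding reaches equilibrium at low, middle and high concentrations, then remains stable, scales with extract added and consumes under 10% of the tracer. Follow the time course overnight, since binding can overshoot before settling, as with solubilized M2 muscarinic receptor. Continuing loss suggests inactivation, but a fall to a stable plateau may be slow equilibration, so measure on that plateau if saturating tracer recovers the lost sites. Check column recovery, and vary separation time to detect dissociation, since both losses lower Bmax.

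Fit total and nonspecific binding together using measured tracer concentrations. Report Kd and Bmax per mg of soluble protein from three independent extracts, with uncertainty, detergent, temperature and the percentage of membrane sites recovered.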